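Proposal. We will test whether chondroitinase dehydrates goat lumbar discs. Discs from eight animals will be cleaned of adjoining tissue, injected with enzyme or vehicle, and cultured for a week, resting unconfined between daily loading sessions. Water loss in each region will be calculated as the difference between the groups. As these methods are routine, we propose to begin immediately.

Review. The calculation lets a group that undergoes the whole procedure represent the starting state. If that group climbs, its gain will be recorded as the other's loss. In yeast binding maps, for example, a mutation can boost the background control's signal and make a protein appear to leave DNA that it still occupies.

Your vehicle discs could climb by absorbing medium. In cattle, cultured control outer annulus can become wetter than fresh tissue, so papain-treated discs look dehydrated despite nearly native hydration. Results elsewhere are mixed, and your species and enzyme differ, so this needs testing before you attribute water loss to digestion.

Please run a fresh-versus-vehicle pilot and use it to set the sample size. Then randomize each goat's discs to three arms, including one sampled on the day of dissection. Keep outer annulus, inner annulus and nucleus separate, and harvest both cultured arms at the same point in the loading cycle. Estimate all three contrasts, allowing for animal and multiple comparisons, and reserve "dehydration" for regions that fall below day 0.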